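A developer of rapid test strips would naturally assume that more gold-labelled antibody gives a darker line. Yet when the same antibody also captures the target, adding more can make the line fade. The labelled copies reach the target first, and probably cover the sites needed to catch it.

Yeast engineers meet a similar disappointment when they anchor enzymes to fat droplets inside the cell. Two anchored enzymes that each help alone can together give less product than the better one, probably because the droplet surface is limited. In both cases, performance seems to depend on who else is using the same supply.

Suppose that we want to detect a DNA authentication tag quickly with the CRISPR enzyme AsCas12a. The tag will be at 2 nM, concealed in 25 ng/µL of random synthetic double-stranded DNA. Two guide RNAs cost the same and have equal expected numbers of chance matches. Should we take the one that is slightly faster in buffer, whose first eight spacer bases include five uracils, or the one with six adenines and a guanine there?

Here the shared supply is the enzyme's searching time. Like the antibody sites or the droplet surface, it can be occupied by others, in this case random sequences that resemble the start of the target. But we cannot cut back these competitors, since they belong to the sample. We must choose a guide that tolerates them, and the buffer winner may not.

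Equal numbers of chance matches do not mean equal delays, probably in part because some guides linger longer at each. The useful predictor is the seed, those first eight bases. Seeds rich in purines (adenine and guanine) and low in GC tend to be slowed about 1.5-fold, and uracil-rich seeds severalfold. Favour the second guide. Because exceptions occur, time both in triplicate in the concealing DNA, subtract no-target controls, and choose the shorter time to half-maximal fluorescence.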